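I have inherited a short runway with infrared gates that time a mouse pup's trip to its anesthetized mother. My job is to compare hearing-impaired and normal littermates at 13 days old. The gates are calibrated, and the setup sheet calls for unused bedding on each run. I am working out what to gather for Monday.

Pups this young may mostly freeze on wholly clean bedding, even when they can smell their mother. My gates would log timeouts for both groups, concealing any difference. So I need soiled bedding from each litter's own cage, stirred in at 30 cc per 100 cc of clean corncob. I will cover the full runway evenly and replace the mixture after cleaning between runs. That proportion is only a starting point, especially in a runway, so I will first watch whether most untreated pups leave the start and reach her.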